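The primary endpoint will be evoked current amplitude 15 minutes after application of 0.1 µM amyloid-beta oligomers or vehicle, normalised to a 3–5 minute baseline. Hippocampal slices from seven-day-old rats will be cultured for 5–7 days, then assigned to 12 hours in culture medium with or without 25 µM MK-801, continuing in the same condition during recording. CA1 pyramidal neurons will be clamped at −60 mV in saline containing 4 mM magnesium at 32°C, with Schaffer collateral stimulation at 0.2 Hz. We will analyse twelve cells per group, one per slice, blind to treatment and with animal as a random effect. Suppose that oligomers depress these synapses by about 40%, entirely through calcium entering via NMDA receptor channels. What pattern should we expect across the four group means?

MK-801 blocks only open channels, so unstimulated incubation could conceivably spare some receptors. However, cultured slices fire and release glutamate spontaneously, giving channels 12 hours to open and trap the drug. It also remains present during stimulation, and at 25 µM should block any newly opened channel within milliseconds. A receptor that escapes by staying shut admits no calcium, so too little flux should remain to sustain depression.

We therefore expect a treatment-by-blocker interaction. Without MK-801, vehicle cells should remain near 100% of baseline and oligomer-treated cells should fall to about 60%. With MK-801, both vehicle and oligomer groups should remain near 100%, with the depression abolished.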